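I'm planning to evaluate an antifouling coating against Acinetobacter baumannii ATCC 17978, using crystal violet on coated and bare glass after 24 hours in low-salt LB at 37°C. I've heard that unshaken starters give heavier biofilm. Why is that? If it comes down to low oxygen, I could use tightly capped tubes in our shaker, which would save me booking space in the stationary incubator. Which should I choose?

Nobody knows the cause. Oxygen supply is one possibility, alongside quorum-sensing signals, growth phase and clumping, so capped, shaken tubes are an unproven substitute. What is established is that static starters give much more 24-hour biofilm on glass than shaken ones, even at equal starting density.

Book the stationary incubator. Grow starters unshaken in LB for 24 hours at 37°C, keeping the vessel, volume and mixing before sampling constant. Dilute directly to an OD600 of 0.05 in low-salt LB, and inoculate the coated and bare glass from that same suspension.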